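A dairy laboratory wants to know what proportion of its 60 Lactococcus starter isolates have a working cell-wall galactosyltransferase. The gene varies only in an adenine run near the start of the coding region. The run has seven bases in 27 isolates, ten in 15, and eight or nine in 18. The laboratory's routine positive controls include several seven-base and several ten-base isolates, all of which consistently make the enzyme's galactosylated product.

Slippage during copying changes the run's length. Adding one or two bases to seven disrupts translation early, so eight and nine are OFF. Adding three preserves the frame and inserts one residue. Such an insertion can disable an enzyme, which leaves function unresolved when that length has never been assayed. Here, however, the positive controls already demonstrate activity at both seven and ten, the only in-frame lengths present. Ordinary scoring by frame is therefore right, and no further testing is needed. The predicted active proportion is (27 + 15)/60, or 70%.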